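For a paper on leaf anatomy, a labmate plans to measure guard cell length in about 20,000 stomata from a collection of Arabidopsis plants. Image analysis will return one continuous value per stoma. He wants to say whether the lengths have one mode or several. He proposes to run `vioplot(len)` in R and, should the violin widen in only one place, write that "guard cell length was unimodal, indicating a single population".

The measurements suit the question, but that violin cannot support the sentence. With default settings, `vioplot` widens in just one place for an even mixture of two Gaussian groups separated by about 2.5 within-group standard deviations (SD). It does so with tens of thousands of points, so more stomata will not help.

The main revision is to obtain two other views before writing anything about modes. He should run Hartigan's dip test, `diptest::dip.test(len)`, on lengths that have not been rounded to whole pixels or micrometres. He should also replot them with ggplot2's `geom_violin` or `DataVisualizations::MDplot`. The test and both plots reveal large, equal Gaussian groups from about the spacing just mentioned, though the test is unreliable for closer modes.

He should read the new outline alongside the quantiles and range, giving no weight to minor bumps, as even `MDplot` may overplay them. I would keep default bean plots, ridgeline plots and histograms out of this decision because they can make flat data look peaked.

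If the p-value and the picture tell different stories, a simulation is the next step. He should draw 20,000 values at a time from uniform, single-Gaussian and two-Gaussian distributions, with separations of 2, 2.5 and 3 SD, about 100 times each. Running the identical functions on these will expose which one loses real modes or adds false ones for those shapes, and what spacing is within reach.

The phrase "indicating a single population" should go in any event, since equal Gaussian groups closer than 2 SD produce only one peak. With a small p-value and several clear peaks, he should write that guard cell length was multimodal and state the test and plotting function, whatever `vioplot` shows. With neither, the sentence should read, "There was no evidence of multimodality in guard cell length."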